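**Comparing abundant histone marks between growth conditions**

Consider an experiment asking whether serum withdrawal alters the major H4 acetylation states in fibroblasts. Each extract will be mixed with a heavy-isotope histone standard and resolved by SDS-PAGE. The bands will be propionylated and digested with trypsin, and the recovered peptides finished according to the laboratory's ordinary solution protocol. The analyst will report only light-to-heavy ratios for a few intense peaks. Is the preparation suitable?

The ordinary protocol caps peptide N-termini using 1% phenyl isocyanate (PIC) for 60 minutes. When applied to propionylated histone peptides from a gel, it leaves an appreciable amount uncapped and so lowers the capped peaks. Where that lost signal matters, as with faint marks, the remedy is fresh 5% PIC for 90 minutes at 37 °C, which carries the reaction further.

In this design, however, the standard joins the sample before electrophoresis. Light and heavy versions of a peptide occupy the same band, enter the same tube and react to the same extent. If their amounts are L and H, and a fraction f of each is capped, the measured ratio is

(f × L) / (f × H) = L / H.

The fraction cancels even when it varies from tube to tube. The remaining cost is some intensity, which these strong peaks can spare.

The analyst should therefore proceed as planned, adding 3 µl of 1% PIC in a fume hood, incubating for 60 minutes, and reporting the ratios of the capped pairs.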